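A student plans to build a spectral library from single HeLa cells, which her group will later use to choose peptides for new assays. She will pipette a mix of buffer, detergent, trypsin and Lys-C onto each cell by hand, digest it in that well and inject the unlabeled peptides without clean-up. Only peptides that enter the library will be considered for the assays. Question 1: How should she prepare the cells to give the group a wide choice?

Answer: She should put dithiothreitol (DTT) in the digestion mix and use no alkylating agent. Disulfide bonds hide peptides from standard searches, so in manual single HeLa digests with no reducing agent, cysteine peptides go undetected. Her library would inherit that gap. DTT alone makes them detectable and raises total precursors by roughly a fifth, with a smaller rise in proteins.

A working concentration, though not an established optimum, is 250 µM DTT in a mix of 30 mM triethylammonium bicarbonate at pH 8.5, 0.05% dodecyl maltoside, 10 ng/µL trypsin and 5 ng/µL Lys-C. After her normal digestion, she adds 1 µL of 1.5% formic acid to about 4 µL of digest, keeps it cold and injects it directly. The acid probably helps the unblocked thiols stay free by slowing their reoxidation.

Question 2: Can she build the library with her software's default search settings?

Answer: She must look at the cysteine setting first. Many searches apply fixed carbamidomethylation, which assumes that every cysteine has been alkylated. Hers will carry no such group, so the software would look for the wrong masses and miss the very peptides she has recovered. She should switch that modification off and search cysteine as unmodified.

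Question 3: How can she tell what the change brings at her own bench?

Answer: Results differ between labs, so she should prepare similarly sized cells on one plate, some with DTT and some without, and inject them in random order. She should search without matching between runs, which could transfer identifications from one group to the other. She then compares the numbers of cysteine-containing precursors, total precursors and proteins. With that comparison scheduled for the first plate, she should write DTT into the library protocol as the default.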